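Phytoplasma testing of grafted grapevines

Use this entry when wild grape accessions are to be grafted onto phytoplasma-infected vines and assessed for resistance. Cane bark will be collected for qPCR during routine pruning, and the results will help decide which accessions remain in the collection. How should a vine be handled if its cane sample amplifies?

1. Keep the vine and test its leaves separately. Greenhouse Oceanian citrus on Liberibacter-infected Rangpur lime can have positive stems without positive leaves, positive regrowth or transmission. Whether that carries over to grapevine is unsettled.
2. Include susceptible and uninfected vines, so that negatives and positives are interpretable.
3. Follow a cane-only signal by grafting budwood onto healthy susceptible vines and testing them, because qPCR also detects dead cells.
4. Force and test regrowth last, since cutting back removes the canopy.
5. Record cane-only vines as unresolved, and retain them while those tests run.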